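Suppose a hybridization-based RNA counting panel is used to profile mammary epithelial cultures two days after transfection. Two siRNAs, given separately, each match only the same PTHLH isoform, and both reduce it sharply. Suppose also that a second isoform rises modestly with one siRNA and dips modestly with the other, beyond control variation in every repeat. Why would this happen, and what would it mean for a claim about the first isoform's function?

Question 1. Can the shifts be real?

Yes. In such cells, single-isoform siRNAs can reproducibly raise or lower sibling transcripts, usually less than their target.

Question 2. What causes them?

The cause is unknown. Compensation for target loss and off-target effects on the gene's regulators are both possible. Opposite shifts make off-target effects the first suspect.

Question 3. What should be done?

Count every expressed isoform for each siRNA, since the target alone cannot give the ratio. First try lower doses, further siRNAs or seed-matched controls. Meanwhile, report a skewed ratio and treat the sibling changes as possible explanations for any phenotype.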